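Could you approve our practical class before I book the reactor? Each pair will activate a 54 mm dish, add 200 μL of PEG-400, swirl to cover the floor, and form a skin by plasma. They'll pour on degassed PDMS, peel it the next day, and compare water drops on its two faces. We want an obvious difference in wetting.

Your students will be pouring onto a delicate layer that is afloat, so covering the floor is only half the requirement. A rippled layer probably stays whole because the bottoms of its ripples are grounded, and even a modest excess of liquid can take that footing away.

In these dishes, 200 μL comes to almost 90 μm, and the ripples dip just 20–50 μm. Both faces will bead water at about 115°, and the class will conclude that the treatment does nothing.

Rewrite that step to leave 20–30 μm of PEG. Have each pair weigh the activated dish, add about 2 mL, and stand it under vacuum with the opening sloping downward at 35°. Allow an hour in the timetable, since twenty minutes is marginal. Pairs should proceed to the plasma only when a second weighing shows 50–78 mg of PEG.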